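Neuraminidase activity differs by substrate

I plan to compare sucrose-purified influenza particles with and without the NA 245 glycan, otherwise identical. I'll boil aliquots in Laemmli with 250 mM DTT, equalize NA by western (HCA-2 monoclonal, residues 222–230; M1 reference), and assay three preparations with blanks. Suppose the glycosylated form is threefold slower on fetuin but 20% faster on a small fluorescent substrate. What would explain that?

Both assays report sialic acid cleavage, but the small substrate reaches the active site easily, whereas fetuin must bring a bulky glycoprotein up against the enzyme. Residue 245 lies near the rim of that site, where a glycan could obstruct one much more than the other.

Could the glycan instead hide NA from HCA-2, making you load too much glycosylated enzyme? The blot responds to a short linear epitope ending 15 residues before the glycan. Boiling in SDS with 250 mM DTT removes the fold that could hold them together, so substantial masking is unlikely. More decisively, a loading error scales both activities equally. If the glycan had no effect on substrate preference, you would see the same fold difference in both assays. Your ratios are 0.33 and 1.2, a 3.6-fold shift that normalization cannot create, provided both assays are in their linear range.

Haemagglutinin binding can also influence how particles act on fetuin, but yours have the same HA, with M1 providing a check on NA content per particle. A severalfold difference from that source is unlikely, and the blanks cover substrate background.

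The likeliest explanation is that the 245 glycan sterically restricts access of large substrates while leaving catalysis on small ones essentially intact. The 20% increase could reflect a slight change in binding or turnover, but it is within ordinary western quantification error, so I would describe that activity as similar or slightly higher. The selective slowing on fetuin is the solid finding.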